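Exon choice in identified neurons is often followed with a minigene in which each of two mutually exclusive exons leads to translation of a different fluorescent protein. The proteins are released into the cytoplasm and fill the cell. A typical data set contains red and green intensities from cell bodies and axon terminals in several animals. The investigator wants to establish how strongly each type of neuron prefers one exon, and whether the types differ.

A neuron need not have a single reporter ratio. In larval fly motor neurons, the exon that dominates in the soma can dominate more strongly in the terminals, despite nuclear splicing and soluble fluorophores. Pooling the two sites, or substituting one for the other, can therefore create apparent differences between cell types. The central rule is to compare types only within the same compartment.

Begin by building both color assignments. EGFP and mRFP1 can each occupy the upstream position because they lack stop codons in the shifted reading frame, whereas TagRFP-T cannot. Image both compartments with both constructs at fixed settings, leaving out mRFP1 aggregates.

Next, calibrate somata and terminals independently. Call the exons A and B, the molar B:A reporter ratio r, and the relative detection efficiency of red k. With B in red, red/green is R1 = rk. With B in green, green/red is R2 = r/k. Hence r = sqrt(R1 × R2) and k = sqrt(R1/R2). Check that k holds steady across cell types. Agreement within roughly a fifth is a realistic aim in terminals.

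Then find D = log2[(B/A in terminals)/(B/A in somata)] for each construct, treating animals as replicates. The quantity (D1 + D2)/2 estimates the color-independent shift, and (D1 − D2)/2 estimates the color effect. This works because maturation, stability and pH sensitivity belong to the fluorophore, so their contribution reverses with the assignment. Light from adjacent somata and faulty background subtraction may not reverse, and should be probed with sparser expression and alternative background estimates.

Expect a stronger preference in terminals, but use two-sided tests. Support is limited to one gene, skippable exons may show no shift, and neither a mechanism nor a general conversion factor is established. Claims about native proportions or localization need endogenous RNA measurements or isoform-specific tags.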